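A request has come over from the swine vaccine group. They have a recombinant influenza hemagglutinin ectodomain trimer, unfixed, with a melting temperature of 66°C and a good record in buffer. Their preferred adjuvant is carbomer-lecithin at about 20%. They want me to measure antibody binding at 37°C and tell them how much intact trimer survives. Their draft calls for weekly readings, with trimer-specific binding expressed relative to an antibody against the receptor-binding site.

A quick run of that draft could report a steady ratio from a tube with no intact trimer left. With unfixed HIV Env, this adjuvant can eliminate detectable binding within three days, even when the protein is thermostable. Apex and receptor-site signals disappear together. Saponin complexes, by comparison, leave about half after a week. The mechanism is unknown and the evidence covers few trimers, so hemagglutinin may differ, but my schedule must be able to catch early, total loss.

1. I will pilot their actual formulation at 37°C, sampling at 0, 2, 6, 12, 24, 48 and 72 hours, with saline alongside. Late samples will go in at the lowest practical dilution, with adjuvant blanks.
2. I will use a quaternary-specific antibody, one that binds both monomer and trimer, and one that binds only open forms. For each of the first two, retention is 100 × response at time t / untreated starting response, within the linear range. I will report the third directly.
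3. I will run native gels throughout, because open-form binding can stay absent while the trimer band smears and vanishes.
4. If decay is too fast, I will try saponin or fixation. The starting recipe is 0.5 mg/mL protein with 5 mM glutaraldehyde for five minutes at room temperature, quenched with 50 mM glycine, pH 7.5. I will remove open forms by antibody affinity and repurify by size exclusion. Fixative can damage epitopes, so I will titrate it against the panel.
5. I will repeat the course with fixed and unfixed protein together, extending it to a week. Melting temperature cannot replace this, since a fixed trimer can outlast an unfixed one that melts higher. Retained binding by fixed protein would also argue against simple assay interference.

My report will note that rapid decay in a tube does not prove failure in pigs.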